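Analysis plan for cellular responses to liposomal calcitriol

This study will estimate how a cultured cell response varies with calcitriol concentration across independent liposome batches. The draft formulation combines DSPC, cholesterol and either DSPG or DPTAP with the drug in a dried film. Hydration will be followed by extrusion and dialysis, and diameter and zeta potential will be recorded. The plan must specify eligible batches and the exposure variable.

Exposure will equal the assayed post-dialysis calcitriol concentration multiplied by stock volume and divided by final culture volume. Input amounts would overstate exposure about fiftyfold for the draft formulation, which retains roughly 2% of the drug with either charged lipid. Acceptable diameter and zeta potential will not establish eligibility, because poorly loaded batches also meet those criteria.

DOPC gives approximately 60% retention with similar size and charge. The study will therefore substitute DOPC for DSPC and admit only batches dosed from their own chromatographic calcitriol measurement.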